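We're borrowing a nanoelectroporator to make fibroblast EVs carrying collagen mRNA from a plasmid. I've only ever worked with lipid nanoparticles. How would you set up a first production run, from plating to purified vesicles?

I'd start with a small pilot of plasmid, mock-pulsed and untreated cells. Unlike with LNPs, the cells transcribe and package the cargo, so their health and the harvest time determine loading. Ask the owners for their pulse program and DNA concentration, because settings depend on chip geometry.

Plate low-passage fibroblasts on the chips to reach about 80% confluence overnight. Rinse with PBS, fill the cargo reservoir with endotoxin-free plasmid, and clear any bubbles. Put the negative electrode on the plasmid side. Without an established program, around 100 V with five to ten 10 ms pulses is a reasonable start for nanochannel chips. Try a voltage either side, aiming for good expression with over 80% viability. A GFP plasmid makes a quick delivery check, though the larger collagen construct may enter less readily.

Collect in serum-free medium, since serum brings its own vesicles, and start with a window of 0 to 16 hours after pulsing. EV mRNA can peak around 8 hours and then fall while expression and particle release stay high, so collecting longer can dilute your loaded vesicles. Timing may differ for fibroblasts and a transcript this long, so in the pilot, collect and replace the medium every 4 hours to 32 hours. Measure particles and mRNA copies in each interval's EVs, and end production harvests once intervals add many particles but few copies.

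Spin at 300 g for 10 minutes and 2,000 g for 20 minutes, concentrate on a 100 kDa filter to your size exclusion column's loading volume, often 0.5 mL, and elute in filtered PBS. Pool the early, particle-rich fractions. Pelleting at 100,000 g for 90 minutes works if you have no columns, while tangential flow filtration is better beyond a few hundred millilitres. Store single-use aliquots in low-binding tubes at -80°C.

Count particles by NTA and blot for CD63 and TSG101, with calnexin to reveal cell debris. Measure cargo by RT-qPCR against a standard curve, because RiboGreen also sees endogenous RNA. Include DNase treatment and a no-RT control for plasmid carryover, and test encapsulation using RNase with and without detergent. Fibroblasts already make collagen mRNA, so use construct-specific primers, and check that the transcript is full length by long RT-PCR.

Expect far fewer copies per particle than with LNPs. Before scaling up, try 1e3 to 1e5 particles per recipient cell and compare procollagen with mock EV treatment at 48 hours, with ascorbate in the medium.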